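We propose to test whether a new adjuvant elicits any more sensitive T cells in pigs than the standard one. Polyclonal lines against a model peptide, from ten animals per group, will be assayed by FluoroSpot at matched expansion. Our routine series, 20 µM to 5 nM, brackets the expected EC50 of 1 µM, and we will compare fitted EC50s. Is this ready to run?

Review. Each fit merges many contributors, of which the treatment may alter few. A small addition is easily lost in a large, unchanged total. That is probably why carbon monoxide from an effective drug can go undetected against an organ's own supply.

I suspect that ordinary clones would similarly mask newly recruited sensitive ones, making a useful adjuvant look no better.

Please revise first. A polyclonal EC50 tracks the bulk of responders and can overlook a high-avidity minority trailing into low doses. Pig lines may have no such tail, so pilot a series reaching 10 pM, with several no-peptide wells. Prespecify the lowest dose giving double the background as the primary readout, and normalise curves to their maxima to check that response size doesn't explain any difference.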